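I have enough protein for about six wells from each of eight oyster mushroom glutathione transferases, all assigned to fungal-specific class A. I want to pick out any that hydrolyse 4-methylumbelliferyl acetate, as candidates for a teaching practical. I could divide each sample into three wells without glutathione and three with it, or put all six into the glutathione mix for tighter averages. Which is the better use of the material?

What stands out is the pairing of class A enzymes with this particular ester, whose fluorescent product can form without any glutathione adduct. Their counterparts in Phanerochaete chrysosporium and Coprinus cinereus cleave it slowly with no glutathione present. At 5 mM, glutathione accelerates some of those isoforms and leaves others undetectable. I cannot assume oyster mushroom enzymes behave alike, but six identical wells would leave that risk unchecked, and I might throw away usable candidates.

Dividing the samples is the better choice. I will start with 2 µM enzyme and 200 µM ester in 200 µL of 30 mM Tris-HCl, pH 8.0, at zero and 5 mM glutathione. Each condition gets enzyme-free blanks, which cost no protein and account for cleavage by glutathione itself. I will read each minute for an hour, with 355 nm excitation and 460 nm emission, and dilute any enzyme too fast to give an initial slope.

Every protein that clearly outruns its matching blank in either condition stays on my list for the practical.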